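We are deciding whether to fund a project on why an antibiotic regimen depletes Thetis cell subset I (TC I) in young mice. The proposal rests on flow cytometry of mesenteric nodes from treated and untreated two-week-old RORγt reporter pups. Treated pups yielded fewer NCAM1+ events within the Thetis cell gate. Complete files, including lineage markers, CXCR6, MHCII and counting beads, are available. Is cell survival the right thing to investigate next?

First establish that cells are missing. Let N be the true TC I number and p the fraction with detectable reporter. The conventional RORγt+ gate returns pN, so:

Observed treated-to-control ratio = (N treated ÷ N control) × (p treated ÷ p control).

TC I express RORγt so weakly that p is normally only a little above one half in these nodes. A treatment that dims RORγt could therefore mimic depletion. Doubling both counts leaves the ratio unchanged, and RORγt fate mapping misses most reporter-negative TC I.

To remove p, remove the reporter requirement. Reanalyse live CD45+ singlets, keeping all lineage-negative, CXCR6−, MHCII-high, NCAM1+ events. For each pup, calculate:

N = events × (beads added ÷ beads acquired) ÷ fraction stained.

Then measure p within that gate against a reporter-free control. If N falls, survival is worth investigating, alongside development and migration. If only p falls, investigate RORγt regulation. Should the regimen cause inflammation, where this gate is unvalidated, first confirm the reporter-negative cells' identity by sorting and sequencing.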